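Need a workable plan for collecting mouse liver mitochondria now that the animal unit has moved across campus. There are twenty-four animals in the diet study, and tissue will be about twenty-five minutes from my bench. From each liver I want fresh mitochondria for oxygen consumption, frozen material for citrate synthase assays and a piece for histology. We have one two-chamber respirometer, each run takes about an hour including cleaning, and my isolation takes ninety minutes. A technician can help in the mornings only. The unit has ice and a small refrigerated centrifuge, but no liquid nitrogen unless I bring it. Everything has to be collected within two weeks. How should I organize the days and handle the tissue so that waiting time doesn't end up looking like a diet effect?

Run three mice daily for eight days, leaving two spare days. Balance diets across days and collection order.

1. Standardize feeding status and collect at the same time each morning, with the technician dissecting.
2. Sample consistent lobes. Fix a 3 mm slice in formalin, freeze citrate synthase pieces on dry ice you bring, and submerge the remainder in ice-cold isolation buffer.
3. Transport together and isolate in parallel at your bench.
4. Keep mitochondria concentrated on ice. Run duplicates as A/B, C/A and B/C, finishing within about three hours and revealing any drift.
5. Record death, isolation and run times, and include day and waiting time in the analysis.

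Rehearse once with spare tissue, checking coupling and cytochrome c response. If quality fades, drop duplicates and finish in two runs.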